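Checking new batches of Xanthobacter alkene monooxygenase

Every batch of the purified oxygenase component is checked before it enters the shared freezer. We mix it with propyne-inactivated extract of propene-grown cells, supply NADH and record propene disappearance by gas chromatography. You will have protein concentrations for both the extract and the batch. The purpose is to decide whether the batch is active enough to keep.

1. Put equal extract protein in every vial, because this fixes the supply of partner proteins.
2. Begin with one tenth of that mass as oxygenase. Even one quarter can hide activity, probably because spare oxygenase captures partners needed for turnover.
3. Also run zero, 0.25, 0.5 and 2 times your starting dose, since the ratio is only a rough guide from another enzyme.
4. Judge the batch where background-corrected uptake tracks dose, because higher doses understate activity.
5. Before discarding anything, retry with less oxygenase or with equimolar ferredoxin and coupling protein. Either can relieve a partner shortage.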